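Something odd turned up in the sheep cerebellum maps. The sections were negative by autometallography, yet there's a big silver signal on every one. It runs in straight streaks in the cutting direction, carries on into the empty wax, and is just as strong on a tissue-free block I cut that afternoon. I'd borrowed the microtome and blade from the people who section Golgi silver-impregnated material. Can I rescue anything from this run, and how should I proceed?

The silver data from this run can't be rescued. Streaks that follow the cut, continue into wax and appear equally on a blank block are almost certainly carryover from the Golgi blade or microtome. The contamination is too uneven to subtract, and could hide a real signal. Your blocks should be fine below the cut face, though.

Other elements may be usable if they show no streaks and are absent from the blank. Distrust chromium and mercury, which are used in Golgi methods. The negative stain doesn't settle anything, since it misses some forms of silver.

I'd proceed like this:

1. Move to a microtome that has never cut silver-impregnated tissue, with new disposable blades, brushes and slides, and a clean bath of ultrapure water. If you must use the same machine, remove all wax debris and dismantle and clean the blade holder, or better, swap it.
2. Cut a fresh blank block first and ablate a few lines across it. If it still shows silver, test a bare slide, a shaving of unused wax and a section mounted without the bath to find the source.
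3. Wipe each tissue block, trim off about 50 to 100 µm if you can spare it, and then change the blade and wipe the holder. Otherwise, the trimming blade will carry the contamination onto your new sections.
4. Use a fresh blade for each block, with blanks between samples and at the end. Note the cutting direction, and turn one block through 90 degrees for a second section, since cutting artefacts follow the blade while real deposits follow the anatomy.
5. Map one sample and its blank before booking the full run, including a margin of wax and both silver-107 and silver-109.

If streaks persist only on the old blocks, melt off the outer wax and re-embed in fresh paraffin, or go back to spare fixed tissue. Once the blanks are clean, you can read the new maps normally.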